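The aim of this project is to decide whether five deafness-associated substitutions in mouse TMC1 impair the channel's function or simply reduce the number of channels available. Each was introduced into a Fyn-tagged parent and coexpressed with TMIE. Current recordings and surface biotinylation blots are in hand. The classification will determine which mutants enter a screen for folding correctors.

We will not divide currents by biotinylation signals. Mouse TMC1 labels poorly even at the surface, possibly because its lysines are inaccessible, so substitutions might alter labeling alone. Instead, we will image mCherry fusions confocally with EGFP-CAAX, alongside surface-targeted and ER-retained controls. Each cell's score will be marker intensity where both channels exceed threshold, divided by all above-threshold marker intensity. Mutants will enter the screen only if a large delivery deficit recurs across transfections and is confirmed by plasma membrane fractionation. Lost current with preserved delivery will suggest impaired function.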